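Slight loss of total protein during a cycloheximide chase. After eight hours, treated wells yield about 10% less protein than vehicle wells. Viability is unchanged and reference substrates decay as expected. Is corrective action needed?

No, a 10% difference after eight hours is expected. Vehicle-treated cells keep making protein and growing, while cycloheximide-treated cells stop synthesis and continue to degrade what they have. With unchanged viability and reference substrates decaying normally, the chase is behaving as it should.

Keep your current dose and timing, and load consistently across experiments. Equal fractions of lysate from identically seeded wells give the most direct measure of how much substrate remains. Loading equal protein is also fine, as it would inflate the late signal by at most about a tenth of its value, which rarely changes the interpretation.

Express each point relative to time zero rather than the eight-hour vehicle well, since that well has continued growing. A total protein stain or a long-lived protein such as actin is a suitable loading check, and you can use the data you already have.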